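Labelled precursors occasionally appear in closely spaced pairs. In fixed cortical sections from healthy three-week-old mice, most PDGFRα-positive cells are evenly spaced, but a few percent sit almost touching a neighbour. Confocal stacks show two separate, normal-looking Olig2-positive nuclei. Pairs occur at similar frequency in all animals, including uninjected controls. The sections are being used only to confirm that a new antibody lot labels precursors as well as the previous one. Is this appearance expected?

Yes, this is expected. The pairs are most likely sister cells from a recent division. Oligodendrocyte precursors are still proliferating in the cortex at three weeks, and their daughters sit side by side for a few days or so before moving apart and restoring the usual even spacing. A few percent of cells caught at that stage is unremarkable, particularly with two normal Olig2-positive nuclei and a similar frequency in uninjected controls.

The pairs need no further investigation, so carry on with the lot comparison. Stain neighbouring sections with the old and new lots in the same run, at the same antibody concentration, and image matched cortical regions with identical settings. Check the stock concentration on each vial, since it can differ between lots. Look for similar cell density, process detail and background, counting each member of a pair as a separate cell. If those agree, record the lot number and working dilution and start using it.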